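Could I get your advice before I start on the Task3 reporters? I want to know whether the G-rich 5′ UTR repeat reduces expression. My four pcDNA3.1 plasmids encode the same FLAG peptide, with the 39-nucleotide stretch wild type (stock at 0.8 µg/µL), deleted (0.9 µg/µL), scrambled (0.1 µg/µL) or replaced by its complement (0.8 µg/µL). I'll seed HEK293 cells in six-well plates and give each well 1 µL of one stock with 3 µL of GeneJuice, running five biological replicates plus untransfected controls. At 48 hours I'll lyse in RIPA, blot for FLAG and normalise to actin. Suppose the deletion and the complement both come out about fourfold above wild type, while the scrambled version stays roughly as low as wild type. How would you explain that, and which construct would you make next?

At first glance, removing the G-rich stretch relieves repression while scrambling it doesn't, so G content would seem to matter more than order. That would argue against a specific quadruplex, unless the scramble can still fold.

But you're adding equal volumes of unequal stocks. The wild-type, deletion and complement wells get 0.8–0.9 µg of DNA, while the scrambled wells get only 0.1 µg, with eight times as much GeneJuice per microgram. That should cut expression substantially. Actin only corrects for lysate loading, and all five replicates would share the bias.

So the scramble would be matching wild type with an eighth of the plasmid, which suggests it is derepressed too. I wouldn't put a number on that, because expression needn't scale linearly with DNA.

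The deletion and complement results hold and support repression by the repeat, but the G-content explanation doesn't follow. Before making another construct, re-prep the scramble and transfect 0.8 µg of each plasmid, ideally with a co-transfected control. I'd expect the scramble to rise well above wild type.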